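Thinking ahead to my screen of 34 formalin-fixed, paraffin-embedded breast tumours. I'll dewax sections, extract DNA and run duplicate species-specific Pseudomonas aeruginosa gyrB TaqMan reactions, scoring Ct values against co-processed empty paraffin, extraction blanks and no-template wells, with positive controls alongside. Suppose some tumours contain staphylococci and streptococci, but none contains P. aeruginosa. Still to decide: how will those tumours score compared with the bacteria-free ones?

The assay reports one sequence, P. aeruginosa gyrB, so total bacterial load won't register as it would in a broad-range 16S PCR. None of these tumours contains that target.

Staphylococci and streptococci do carry their own gyrB, so could they cross-react? Both primers would have to anneal and extend, and the probe would have to bind between them. These are low-GC Gram-positive organisms, very distant from the GC-rich Pseudomonas, and a species-specific assay uses sites that distinguish P. aeruginosa even from its close relatives. Multiple mismatches at all three sites make a signal very unlikely, particularly from the small amounts of bacterial DNA in a tumour section. That DNA will also be a tiny fraction of a mostly human extract, so it won't otherwise alter the reaction.

Any stray P. aeruginosa DNA from reagents or wax would give sporadic late Ct values regardless of which tumours carry cocci, and the empty paraffin and extraction blanks already set that background.

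I therefore expect the positive controls to amplify and the tumour wells to give no Ct, or at most an occasional late signal indistinguishable from the blanks. Tumours containing staphylococci and streptococci will score negative, just like the bacteria-free ones.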